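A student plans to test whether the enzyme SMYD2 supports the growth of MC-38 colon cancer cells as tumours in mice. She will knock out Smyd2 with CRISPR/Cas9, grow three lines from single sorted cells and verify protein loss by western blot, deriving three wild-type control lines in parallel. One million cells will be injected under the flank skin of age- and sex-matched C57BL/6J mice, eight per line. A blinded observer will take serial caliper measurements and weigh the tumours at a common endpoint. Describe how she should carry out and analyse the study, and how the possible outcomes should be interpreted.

MC-38 cells are syngeneic with C57BL/6J mice and form measurable flank tumours in animals with intact immunity. Single-cell clones vary in growth, so the independent line is the unit of replication.

She should inject equally viable, mycoplasma-free cells at similar passage, randomise mice and mix lines across cages. Volume, estimated as length × width²/2, should be recorded every two to three days until a common endpoint within humane limits. She should analyse log volumes with a mixed model containing genotype, time and their interaction, with mice nested within lines, and compare final weights as three line means per genotype.

Skin differs from colon, but both genotypes share the site, so it cannot bias the comparison, and her question is whether SMYD2 supports these cells' growth as tumours.

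Consistently smaller knockout tumours would show that SMYD2 supports growth in this model, and consistently larger ones that it restrains growth. Similar growth would argue against a large requirement, while one divergent line would suggest a clonal effect.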